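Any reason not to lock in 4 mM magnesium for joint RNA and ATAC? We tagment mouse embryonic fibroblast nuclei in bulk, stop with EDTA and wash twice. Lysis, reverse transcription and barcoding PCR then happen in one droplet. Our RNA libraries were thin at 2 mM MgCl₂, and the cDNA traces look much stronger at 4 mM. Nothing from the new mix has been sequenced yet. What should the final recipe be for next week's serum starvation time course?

Keep 4 mM MgCl₂, but add a decoy DNA and an adapter blocker to the master mix before encapsulation. For the decoy, use 1 µM of a duplex that your primers cannot amplify. For the blocker, use 0.5 µM of an oligonucleotide complementary to the Tn5 adapter, with its 3′ end blocked against extension. These are final droplet concentrations.

Your cDNA traces cannot show that extra magnesium also lowers the ATAC fraction of reads in peaks (FRiP). Some Tn5 and free adapters apparently survive EDTA and washing. Magnesium reactivates the enzyme, which cuts DNA exposed by lysis, while the adapters prime unwanted products. The decoy should occupy the enzyme and the blocker should capture the adapters, although this mechanism is largely inferred.

Before the time course, divide one nuclei preparation among 2 mM, plain 4 mM, and 4 mM with decoy, blocker or both. Compare FRiP and RNA UMIs per nucleus at matched depth. You want FRiP close to the 2 mM value with the 4 mM RNA yield. Either additive may suffice, but both together are a sensible default.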